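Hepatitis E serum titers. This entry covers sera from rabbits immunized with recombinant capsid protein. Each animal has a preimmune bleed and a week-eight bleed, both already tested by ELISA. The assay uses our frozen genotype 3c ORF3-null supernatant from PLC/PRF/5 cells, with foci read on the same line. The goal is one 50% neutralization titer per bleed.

1. Treat this stock as enveloped. PLC/PRF/5 cells wrap the virus despite the knockout, and using it directly makes immune rabbits look like nonresponders.
2. Add 100 µL of 10% (w/v) sodium deoxycholate to 900 µL of clarified stock and leave for 2 hours at 37°C. This exposes the capsid, which pelleting cannot do. Mock-treat a second tube.
3. Centrifuge in a 50 kDa polyethersulfone unit at about 3,300 × g for 10 minutes. Keep the retentate, which holds the virus.
4. Apply similarly processed medium to cells, since leftover detergent can kill them. Exchange buffer if needed.
5. Measure focus-forming units afresh, because RNA copies overstate this mutant's infectivity relative to wild type.
6. Check both tubes with positive and negative sera, since the supporting evidence is narrow. Foci scattered throughout the treated positive series suggest remaining membrane. Confirm stripping by a density increase in iodixanol.
7. Start with about 100 units and fourfold serum dilutions for 1 hour at 37°C. Record the reciprocal 50% dilution as anti-capsid activity, because stripped virus cannot demonstrate protection.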